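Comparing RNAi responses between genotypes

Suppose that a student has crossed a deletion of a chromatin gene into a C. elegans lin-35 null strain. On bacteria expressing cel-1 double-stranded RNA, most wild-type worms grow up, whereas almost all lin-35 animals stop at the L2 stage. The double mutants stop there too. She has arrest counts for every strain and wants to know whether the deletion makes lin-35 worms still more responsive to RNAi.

She should weaken the food only slightly, mixing density-matched RNAi and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi by volume. Nearly complete arrest can sit just above a threshold, so replacing a third of the culture may remove almost all of it. Serial halving could skip the whole transition. She should compare genotypes on the strongest mixture that arrests roughly 5–20% of lin-35 animals, since a low baseline leaves room for an increase. Evidence for this steepness is limited, so her own pilot must settle the dose.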